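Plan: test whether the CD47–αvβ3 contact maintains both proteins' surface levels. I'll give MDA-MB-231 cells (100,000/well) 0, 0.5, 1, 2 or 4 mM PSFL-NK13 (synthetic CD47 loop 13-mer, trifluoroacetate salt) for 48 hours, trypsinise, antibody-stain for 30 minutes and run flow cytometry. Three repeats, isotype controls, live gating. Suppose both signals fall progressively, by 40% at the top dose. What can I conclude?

Let's follow a cell in the top-dose well. A 13-mer weighs roughly 1.5 kDa, so 4 mM means about 6 mg/mL of peptide. With it comes probably 4 mM or more of trifluoroacetate, plus any residual acid, and even a 1% impurity reaches tens of micromolar. At micromolar peptide doses we could largely dismiss these passengers. Here, the cell may spend two days with acidified medium, peptide aggregates and contaminants.

It could respond by rounding up, shrinking, slowing protein synthesis or internalising adhesion receptors, all while excluding a viability dye. That could plausibly lower both signals by 40%. Every one of these exposures rises with dose, so a progressive decline doesn't establish specificity, and isotypes only tell us about background binding.

Next the cell meets trypsin, which can clip surface proteins. Equal digestion would mostly cancel, although stressed, loosened cells may be digested differently. That is a smaller concern, which we can avoid with non-enzymatic detachment.

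We can conclude only that millimolar amounts of this preparation reduce CD47 and αvβ3 staining. Nonspecific stress is a strong explanation, so we can't say that the contact maintains either protein. We should first check whether µM was intended, then repeat at micromolar doses in pH-matched medium, with scrambled peptide and matched sodium trifluoroacetate, tracking cell size and an unrelated surface protein. A selective, sequence-dependent loss, together with evidence that the complex separates, would support the hypothesis.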